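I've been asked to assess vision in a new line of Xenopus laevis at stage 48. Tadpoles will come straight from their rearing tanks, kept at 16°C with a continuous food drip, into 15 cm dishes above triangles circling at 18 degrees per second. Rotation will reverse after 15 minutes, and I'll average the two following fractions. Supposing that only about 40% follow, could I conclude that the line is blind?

The obvious objection is a built-in preference for turning one way, but averaging over both rotations deals with that.

What concerns me more is that I'd be inferring the lack of a sense from the lack of an action. An action has requirements of its own, and if one is unmet, the result is negative however good the sense. Virologists face this when infected mosquito cultures yield no viral small RNAs. The virus is there, but the cells probably aren't processing it into the pieces that get sequenced.

For me, the necessary action is swimming, and animals taken from a food drip may well be too satiated to do much of it. Blind tadpoles circling randomly score about 40%. So would a sighted batch in which half swam and four fifths of those followed. The number alone couldn't separate the two, and I might give a healthy line a defect it doesn't have.

I'll therefore take the line and sighted controls off the drip 24 hours ahead, into clean medium, adding blind controls if we have any. They get no food until the test is finished. That interval rests on experience alone, so I'll first check that it leaves most of them active and well. I'll score clockwise, counterclockwise or other, noting how many are motionless. Only if the fasted line swims freely and still scores near 40%, with sighted controls near 80%, will I take it as evidence of a visual defect.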